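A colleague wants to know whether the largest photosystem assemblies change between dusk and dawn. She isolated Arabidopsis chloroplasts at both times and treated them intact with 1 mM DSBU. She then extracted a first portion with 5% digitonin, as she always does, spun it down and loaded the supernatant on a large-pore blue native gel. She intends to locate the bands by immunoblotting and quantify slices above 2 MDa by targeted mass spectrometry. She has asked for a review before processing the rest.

The detergent needs to change. Chloroplasts cross-linked while intact largely resist digitonin, so much of her target material probably went into the pellet. Dodecyl maltoside is a poor fallback because it recovers little above 2 MDa. She should extract with 1% SDS and let the covalent links hold the assemblies together.

She can keep 1 mM DSBU, applied for two hours at room temperature. She should then add an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature and two minutes at 20,000 × g, she should load the equivalent of 20 µg chlorophyll. The large-pore gel needs 0.1% SDS in the cathode buffer and no Coomassie anywhere. The voltage rises to 100 V over 45 minutes, then to 460 V over 18 hours.

Support for this approach is limited, so she should confirm that high-mass signal depends on DSBU by running an untreated SDS lane. Her masses will be apparent values, and recovery will not prove native structure.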